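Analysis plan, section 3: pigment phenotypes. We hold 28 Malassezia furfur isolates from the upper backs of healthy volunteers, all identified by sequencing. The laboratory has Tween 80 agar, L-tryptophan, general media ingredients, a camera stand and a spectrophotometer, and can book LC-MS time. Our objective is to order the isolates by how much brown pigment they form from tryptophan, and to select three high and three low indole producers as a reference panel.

Screen on peptone-free mDixon, and retest every pale isolate on a second base. The stocked Tween 80 agar can make capable producers look weak at up to 0.5 mg/ml tryptophan, which would put the wrong isolates in our low group. Withholding other nitrogen is insufficient, because pigmentation also depends on strain, a separate carbon source and inorganic sulfur.

1. Prepare the screening base with 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Add no peptone or ammonium.

2. Plate each isolate with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. Include uninoculated plates to correct for the colour of malt and bile.

3. Photograph on days 4 and 8. Score colonies and surrounding agar against the isolate's tryptophan-free plate, since pigment is both retained and secreted. Rank at a dose and day where colour has not saturated.

4. Retest pale isolates for about ten days on minimal medium, containing 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar per litre. Record any that brown as medium-dependent and exclude them from the low group.

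5. Follow the shortlist in liquid medium for a week. Calculate pigment per unit growth as (cell-free supernatant OD400 − blank OD400) / culture OD600.

6. Compare cultures with and without tryptophan by LC-MS, because pale cultures can still contain indoles. Accept a low producer only if it grows comparably, stays pale on both bases and is low in our target compounds.

The evidence behind this choice of media is limited and visual. Neither base is proven superior, so we will report disagreements between them. The ranking will not be taken to predict production on skin.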